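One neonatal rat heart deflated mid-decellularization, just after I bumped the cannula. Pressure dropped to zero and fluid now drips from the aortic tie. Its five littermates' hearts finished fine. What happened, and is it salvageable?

Most likely the bump pulled the cannula out of the aorta or loosened the tie, so fluid is escaping instead of filling the coronaries. That's often salvageable. The other possibility is that the tip tore the aorta, which is very fragile partway through decellularization.

Stop the pump, keep the heart submerged and look under a dissecting scope while gently pushing PBS with a little dye. Leakage around the cannula from an intact vessel means a slip, while dye coming through the wall means a tear.

For a slip, clear any air, reseat the tip just above the aortic valve and secure it with two fresh 7-0 or 8-0 ties. For a high tear, advance past it and tie between the tear and the heart, staying above the coronary openings. Restart at low flow. If pressure returns to its earlier value and dye fills the coronaries, finish the run, adding back the lost time.

If the root itself is torn, finish by gentle agitation in the same solutions, allowing longer and checking the wall's center for nuclei. It will do for slices or matrix digest, though not perfusion reseeding. Either way, record the incident and keep it out of quantitative comparisons with the other five. Next time, clamp the line just above the cannula so knocks can't reach the aorta.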